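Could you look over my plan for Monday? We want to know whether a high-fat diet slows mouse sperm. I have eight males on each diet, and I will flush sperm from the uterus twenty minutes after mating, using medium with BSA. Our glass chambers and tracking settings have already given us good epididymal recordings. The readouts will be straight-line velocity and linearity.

Change the chamber surface first. Expect about three quarters of freshly ejaculated mouse sperm to stick to glass by their heads despite BSA, so a diet that alters stickiness could seem to alter speed. Try dipping slides and coverslips in molten 0.5–1% agarose and drying them. This coating needs checking, so divide a fresh uterine flush between coated and bare chambers and count fixed heads with beating tails. Proceed when about 10% or fewer of the motile cells attach and beating remains vigorous. Epididymal sperm cannot validate it, because they rarely stick anyway.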